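Have you noticed how a method can manufacture what it reports? One chromosome stain distinguishes sister copies by digesting only a labelled DNA strand. Fix fly testes in strong acetic acid, though, and signal appears without any label, probably because acid breaks let the enzyme in.

Likewise, protein made in blood cell lysate can acquire phosphates there, hastening its protection in a later degradation assay. In both cases, a supporting step does chemistry of its own. Now to your plan.

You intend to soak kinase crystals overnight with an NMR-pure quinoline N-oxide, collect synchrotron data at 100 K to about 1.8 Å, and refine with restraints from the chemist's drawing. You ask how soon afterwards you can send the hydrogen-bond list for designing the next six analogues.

Your beam, like the fixative and lysate, may change the material it handles. Here the susceptible material is the ligand: its oxygen can migrate from nitrogen to carbon, probably through irradiation, most likely giving the 2-quinolone. That makes the nitrogen a hydrogen-bond donor, so your chemists could pursue contacts their inhibitor never makes.

A pure stock doesn't establish what the exposed crystal holds, so schedule the list after locating the oxygen. Calculate a difference map with the site empty of ligand and waters. If oxygen density sits on nitrogen, proceed. If it adjoins carbon, exclude a flipped ring and refine both isomers identically, with separate restraints. Deposit the supported species, report what you added, and keep any migrated oxygen's contacts off the design list.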